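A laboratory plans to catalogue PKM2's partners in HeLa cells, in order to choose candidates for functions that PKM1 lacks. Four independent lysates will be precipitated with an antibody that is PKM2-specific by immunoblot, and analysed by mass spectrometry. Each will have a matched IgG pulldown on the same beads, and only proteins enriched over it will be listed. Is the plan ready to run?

The familiar worry is that abundant proteins stick to beads, but the matched IgG already covers that. Less obvious is that one reagent defines the whole catalogue, under conditions in which its exclusivity was never shown. Anything else that it recognises will be merged with the intended target. Immunologists who call every CD115-bearing cell in the mouse abdomen a macrophage similarly sweep in apparent dendritic cells, which share that marker.

In this experiment the second population is PKM1 with its associated proteins. Despite a clean immunoblot, an anti-PKM2 can recover PKM1, together with IP3 receptors, from cells that have no PKM2. The list could thus include partners of the very isoform it was meant to exclude.

The plan needs two additions. Blot pilot input, IgG and IP lanes for PKM1 as well as PKM2, and include identically treated PKM2-knockout lysates. Compare PKM1 between inputs, because knockout can raise it and exaggerate cross-capture. Candidates lost from the knockout pulldown, though still in its input, depend on PKM2 for recovery. List those that persist alongside PKM1 as unresolved between isoforms.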